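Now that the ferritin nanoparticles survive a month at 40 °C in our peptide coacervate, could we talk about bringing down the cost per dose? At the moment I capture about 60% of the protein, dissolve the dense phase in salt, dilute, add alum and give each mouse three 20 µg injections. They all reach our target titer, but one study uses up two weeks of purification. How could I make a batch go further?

Your biggest saving is probably the dose. Ferritin particles with adjuvant often work at 1 to 5 µg in mice, and two 2 µg injections would use fifteen times less protein than your current schedule.

1. Compare 0.5, 2 and 5 µg against 20 µg, with five mice per group and constant alum. Inject on days 0 and 21, bleed on day 35, and give a third dose only to groups that miss the target.
2. Find the missing 40% by running the supernatant on a gel. If it is there, screen peptide ratio, lower salt and pH in 20 µL mixtures. You can also recapture it with fresh peptide, after checking assembly by size exclusion.
3. Cut handling losses with low binding tubes and fixed needle insulin syringes, preparing only 15 to 20% extra.

If low doses fall short, add about 10 µg CpG to the alum or try a squalene emulsion. Stay with alum alone if comparison with earlier studies matters most. Check adsorption at the new dose too, since residual salt and peptide can interfere.

Include fresh particles at one low dose, both free and just released from coacervate. Leftover peptide may lower IgG by masking epitopes or competing for alum, though this is untested for ferritin. If free particles do better, remove the peptide by size exclusion in high salt and see whether you need less protein. A saturating 20 µg dose can hide lost potency, so the cheaper experiment will also test your stability claim better.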